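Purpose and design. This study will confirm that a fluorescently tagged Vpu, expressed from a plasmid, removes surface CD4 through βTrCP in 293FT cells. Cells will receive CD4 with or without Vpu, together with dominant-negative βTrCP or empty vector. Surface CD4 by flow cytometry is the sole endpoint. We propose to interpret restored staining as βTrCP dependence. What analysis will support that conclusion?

Rationale. Dominant-negative βTrCP misleads when a failure to rescue is taken to exclude the ligase. Some Vpu effects persist in its presence despite requiring βTrCP. Such a result calls for MLN4924 and dominant-negative Cullin1, followed, if either rescues, by knockout of both paralogs and separate add-backs. Our endpoint is surface CD4 in 293FT cells, for which the construct does rescue and agrees with the double knockout. The standard comparison is therefore sufficient.

Samples. All four conditions will be run together in each independent transfection, with total DNA held constant. Cells without CD4 will define background staining, and single-color controls will set compensation. The number of replicates will be fixed before data collection.

Gating. We will select live single cells carrying a cotransfected marker, using identical gates throughout. The Vpu tag will be checked to ensure that apparent rescue does not simply reflect lower Vpu expression.

Calculation. We will subtract background from median CD4 fluorescence. The fraction of CD4 remaining will be the signal with Vpu divided by the signal without Vpu, calculated separately for empty vector and for the dominant negative. This accounts for any effect of the construct on baseline CD4.

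Quality control. A run will count only if Vpu clearly lowers CD4 in the empty-vector condition and viability is comparable across conditions.

Inference. We will compare the log-transformed fractions, paired by transfection, and report the fold rescue with its 95% confidence interval. The conclusion will refer to βTrCP without assigning a paralog, since the construct does not distinguish them.

Decision. If the dominant negative reproducibly returns CD4 toward its level without Vpu, we will report that the tagged protein removes CD4 through βTrCP and proceed without making knockout lines.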